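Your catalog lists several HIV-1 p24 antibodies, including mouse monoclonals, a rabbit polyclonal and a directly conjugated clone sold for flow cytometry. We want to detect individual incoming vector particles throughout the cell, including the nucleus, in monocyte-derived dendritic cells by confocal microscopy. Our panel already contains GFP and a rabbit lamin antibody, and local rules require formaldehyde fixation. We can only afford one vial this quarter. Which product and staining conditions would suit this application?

Choose an unconjugated mouse monoclonal validated for immunofluorescence on formaldehyde-fixed cells. Favor a clone with published images of incoming particles, since staining Gag-filled producer cells is much easier. The rabbit polyclonal would clash with your lamin antibody, and the flow conjugate lacks secondary amplification and may overlap with GFP.

Fix in 4% formaldehyde for 15 minutes and permeabilize in 0.5% Triton X-100 for 10. Block with 3% BSA plus human Fc block, because dendritic cells carry Fc receptors. Titrate the primary at 1, 3 and 10 µg/ml overnight at 4 °C, then use highly cross-adsorbed anti-mouse Alexa Fluor 647 at 1:500, with lamin in the 568 channel. Staining coverslips on 30 µl drops will stretch the vial.

Nuclear capsids may stain poorly with any clone, because host proteins such as CPSF6 cover them. What uncovers them varies by cell type, so dendritic cells need their own pilot. In your first run, compare DMSO with 15 µM PF74 for the last hour before fixation, each with and without 10 minutes of methanol at −20 °C after formaldehyde. PF74 displaces CPSF6 but can also open capsids and move them out of nuclear speckles, so use the shortest effective pulse, and measure location, capsid integrity and cytoplasmic counts without it. If your GFP labels the particles, check against DMSO that PF74 isn't reducing nuclear GFP spot counts. Methanol may dim GFP, which a chicken anti-GFP will recover.

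Collect stacks at 0.3 µm steps with a 1.4 NA objective. Include cells without vector to set the threshold, and vector spotted on glass to confirm that you can see single particles.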